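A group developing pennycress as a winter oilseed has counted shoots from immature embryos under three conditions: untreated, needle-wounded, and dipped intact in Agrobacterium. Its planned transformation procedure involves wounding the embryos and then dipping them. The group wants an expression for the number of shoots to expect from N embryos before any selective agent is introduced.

Let untreated embryos yield b shoots each. Wounding adds w, inoculation adds a, and their interaction adds i, giving Y = b + w + a + i. The existing counts contain no information about i, so b + w is no ceiling. In camelina, limited evidence suggests that a is near zero while i can more than double the wounded yield. In pennycress, i could well be negative. Therefore measure Y directly, using at least three dishes of 20 wounded, inoculated embryos without selection, and expect N × Y shoots.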